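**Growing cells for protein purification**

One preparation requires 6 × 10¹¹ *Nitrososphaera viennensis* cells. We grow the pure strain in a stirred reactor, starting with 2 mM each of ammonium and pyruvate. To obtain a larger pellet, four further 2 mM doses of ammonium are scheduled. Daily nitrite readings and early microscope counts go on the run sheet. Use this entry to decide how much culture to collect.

1. **Raise total pyruvate to at least 5 mM.** The rule is half of all ammonium added, here 10 mM. Although the cells fix CO2, pyruvate is consumed in destroying their peroxide. This step matters most.
2. **Calibrate early.** Divide the gain in cells by the gain in nitrite, expecting about 3–3.5 × 10⁷ cells/mL per mM.
3. **Continue counting until harvest.** Cultures short of pyruvate can stop multiplying yet keep making nitrite. On the original recipe, extrapolation could overstate the pellet by half or more.
4. **Act when counts level off.** Restore the ratio and verify renewed growth without waiting for oxidation to slow. The ratio is a working recipe with little testing behind it, so your counts are the check.
5. **Inspect for bacteria.** Extra pyruvate favors contaminants.
6. **Calculate volume as cells needed ÷ (measured density × recovery fraction).** For example, 3 × 10⁸ cells/mL and 80% recovery would require 2.5 L. If pyruvate was undersupplied and no final count is possible, use the last counted density.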